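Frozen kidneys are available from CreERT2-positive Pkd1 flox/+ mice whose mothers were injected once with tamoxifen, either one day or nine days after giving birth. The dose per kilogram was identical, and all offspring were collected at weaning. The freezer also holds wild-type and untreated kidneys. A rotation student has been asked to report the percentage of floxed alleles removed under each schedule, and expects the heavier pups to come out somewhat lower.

**Question 1. What level should the student prepare to detect after day 9 dosing?**

He should prepare for 1% or less. Dosing in the first two days may delete roughly a fifth of alleles, but measured deletion can then drop far faster than weight gain predicts. The cause is unknown and the evidence is limited, so he must measure Pkd1 for each day. A Rosa26 reporter may not track it.

**Question 2. Will counting the remaining copies be enough?**

It will not. Droplet PCR gives R, the ratio of copies inside and outside the floxed segment. With the wild-type ratio R0, percent deletion is 200 × (1 − R/R0). Scatter of 0.02 in control ratios equals four percentage points, which would swamp the late signal. Excised circles may also linger and be counted as intact alleles.

**Question 3. What should he add?**

He should run a calibrated assay for the recombined junction at both ages, with untreated kidneys defining background. At 1% deletion, 100 ng contains about 170 recombined copies. Pooling wells to reach 100 positives gives roughly 10% counting error.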